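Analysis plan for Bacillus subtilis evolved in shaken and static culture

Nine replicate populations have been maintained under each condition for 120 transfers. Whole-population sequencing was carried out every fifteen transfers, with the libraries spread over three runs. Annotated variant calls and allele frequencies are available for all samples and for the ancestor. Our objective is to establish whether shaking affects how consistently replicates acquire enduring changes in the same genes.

The comparison will be run both including and excluding mutations detected at a single time point. When unshared, these lower Jaccard similarity (shared genes divided by genes in either population), so unequal numbers of them could create an apparent effect of shaking. Frequency thresholds and chance-overlap subtraction do not prevent this.

After excluding ancestral, synonymous and low-frequency calls, we will tally detections per mutation within each population. Only then will we form a complete gene set and a persistent set, the latter from mutations with two or more detections, fixed or not. For both, we will estimate the difference in mean within-condition similarity and test it by permuting population labels. Numbers of genes lost to the filter will be examined against condition, coverage and run.

Both estimates will be reported, and the persistent sets will support conclusions about enduring change. A gap that approaches zero, with more genes lost from the less similar condition, will be considered probably due to transients. A sensitivity analysis will reinstate high-frequency mutations first detected at transfer 120. Nonsignificance will not be interpreted as equivalence.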